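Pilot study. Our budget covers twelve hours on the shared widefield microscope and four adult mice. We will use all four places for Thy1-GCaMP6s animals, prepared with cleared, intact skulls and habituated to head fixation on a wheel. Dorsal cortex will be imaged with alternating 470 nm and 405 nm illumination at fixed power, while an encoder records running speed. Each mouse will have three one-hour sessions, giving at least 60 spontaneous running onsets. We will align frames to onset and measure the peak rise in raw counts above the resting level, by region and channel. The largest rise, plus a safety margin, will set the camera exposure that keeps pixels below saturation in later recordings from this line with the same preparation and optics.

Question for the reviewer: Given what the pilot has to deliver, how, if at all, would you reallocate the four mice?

The pilot has to deliver a ceiling on raw camera counts in this line, with this preparation and these optics. That narrow purpose settles the most obvious objection. Running changes blood volume and oxygenation, so the rise at 470 nm will mix calcium signals with absorption changes, and the 405 nm channel corrects for these only approximately. A GFP mouse would help if the authors meant to attribute the rise to neurons. A pixel saturates on total light, however, whatever its origin, and the GCaMP6s animals provide exactly the mixture that later recordings will contain. A wild-type mouse is unnecessary for the same reason, since autofluorescence is already included in the counts.

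Exposure itself needs no separate group. At fixed illumination, counts above the dark offset should grow almost in proportion to exposure until the sensor nears its limit, so an unclipped recording at one setting predicts the others. Bleaching over an hour should tend to lower the signal, and each session includes the early, brighter period. Measuring the channels separately also allows for either one being the first to saturate.

The remaining question is whether recording longer from fewer animals would capture the extremes better. The largest observed response creeps upward as more onsets are sampled, but I would expect small gains beyond 60, especially as the indicator's own response flattens during strong activity. Differences in expression and skull clarity between mice are likely to matter more, and further onsets in one mouse reveal nothing about them. Giving a place to a control would remove a quarter of the animals that inform this spread. Four mice cannot establish the brightest preparation the group will ever make, and a startle might exceed a running response, but the proposed safety margin is a reasonable allowance for both. Three sessions each also sample variation between days and use the twelve hours exactly.

I would not reallocate any of the mice. I am confident that four Thy1-GCaMP6s animals are the best use of this budget for setting the exposure, and I recommend that the pilot go ahead as proposed.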